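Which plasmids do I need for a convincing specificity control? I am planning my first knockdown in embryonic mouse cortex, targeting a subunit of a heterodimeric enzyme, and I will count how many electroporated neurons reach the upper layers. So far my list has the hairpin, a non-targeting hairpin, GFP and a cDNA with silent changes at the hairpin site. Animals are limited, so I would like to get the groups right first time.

Most people would mix the resistant cDNA with the hairpin and blame off-target effects if the neurons stayed misplaced. With an obligate heterodimer, that can throw away a real finding. Add a plasmid for the other subunit, even though your hairpin does not target it.

The ADAT2/ADAT3 enzyme shows why. Silencing Adat3 in embryonic cortical neurons impairs migration through loss of catalytic activity. Resistant ADAT3 leaves the defect in place, while ADAT3 plus active ADAT2 corrects it. A shortage of usable ADAT2 is the best bet for an explanation. Your subunit might do fine with its endogenous partner, but finding out takes just one more plasmid.

1. Clone the resistant target and its wild-type partner under neuronal promoters.

2. Prepare five main mixtures: non-targeting control, hairpin with empty vector, hairpin with target, hairpin with partner, and hairpin with both. Include GFP throughout and equalise total DNA with empty vector.

3. Prepare partner-only and two-subunit mixtures without knockdown, to see whether overexpression itself moves neurons.

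4. Titrate the target with the partner present. For orientation, DCX-driven ADAT3 with ADAT2 gives full rescue at 0.75 µg/µl and partial rescue at 0.5 µg/µl. Your construct needs its own dose.

5. Electroporate at embryonic day 14.5 and collect four days later. Waiting until after birth can let a delay resolve.

6. Score the fraction of GFP-positive neurons in the upper cortical plate, comparing each rescue with both the control and the empty-vector knockdown.

7. If even the pair fails, check dose and expression of both proteins, then try an independent hairpin.

Should the target alone restore control positioning, use that simpler rescue from then on. Should only the pair restore it, with the overexpression groups looking normal, treat your phenotype as on-target and keep both subunits in later experiments.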